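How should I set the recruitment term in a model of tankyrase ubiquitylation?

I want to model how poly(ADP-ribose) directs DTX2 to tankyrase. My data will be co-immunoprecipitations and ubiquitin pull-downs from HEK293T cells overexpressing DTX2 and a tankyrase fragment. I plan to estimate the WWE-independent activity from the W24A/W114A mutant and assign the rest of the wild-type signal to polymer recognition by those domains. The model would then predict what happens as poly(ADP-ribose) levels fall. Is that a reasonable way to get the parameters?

Subtracting a binding-site mutant from wild type is the standard move, but it assumes that the mutant behaves like a protein without the domain. DTX2 breaks that assumption in your system. W24A/W114A retains reduced binding and does not induce the modification, whereas DTX2 with both WWE domains removed binds and monoubiquitylates the tankyrase fragment. You would set WWE-independent activity to zero and build into every prediction the claim that DTX2 cannot work without those domains.

Collect the data this way instead.

1. Make DTX2 176-622, which drops the WWE domains and keeps the proline-rich region. The catalytic core, 384-622, is no substitute, as it does not bind tankyrase.
2. Run that deletion, wild type, W24A/W114A and empty vector in the same experiment at three doses. Add C412A/C415A as the catalytically inactive reference.
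3. Keep two separate readouts: co-immunoprecipitated tankyrase for binding, and tankyrase in the tagged-ubiquitin pull-down for modification.
4. Normalise to tankyrase input, subtract the empty-vector value, and plot each readout against soluble DTX2. Compare constructs only where their protein levels overlap.
5. If the deletion is active in that range, treat the remainder as sufficient for your assay. Activity seen only at higher abundance does not show dispensability, and an inactive preparation needs a folding check before you infer a requirement.

Do not simply relabel wild type minus deletion as the WWE contribution. The isolated domains bind tankyrase, and the intact protein may rely on them. One untested possibility is that they relieve a self-inhibition which the deletion also removes. Working without WWE domains also does not prove that DTX2 works without poly(ADP-ribose).

For your prediction, lower the polymer experimentally, for example with a tankyrase inhibitor, and follow both wild type and deletion while monitoring substrate levels. Fit the polymer dependence to those measurements, and give the deletion its own activity parameter.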